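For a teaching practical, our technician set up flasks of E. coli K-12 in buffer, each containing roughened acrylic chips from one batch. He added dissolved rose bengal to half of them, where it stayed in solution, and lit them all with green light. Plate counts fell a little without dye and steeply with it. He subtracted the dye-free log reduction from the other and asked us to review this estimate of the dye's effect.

His calculation is sound. Subtraction misleads when a sensitizer is coated onto the support, because a fluorinated film can nearly stop cell loss onto rough plastic, and the bare control then overcorrects. Here the dye stayed dissolved, so every flask offered the same acrylic surface and the background carries over.

He should keep L(dye) − L(no dye), where L = log10(initial count / final count), and report the mean with its uncertainty. The customary dark flask with dye will show whether any of that effect occurs without light.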